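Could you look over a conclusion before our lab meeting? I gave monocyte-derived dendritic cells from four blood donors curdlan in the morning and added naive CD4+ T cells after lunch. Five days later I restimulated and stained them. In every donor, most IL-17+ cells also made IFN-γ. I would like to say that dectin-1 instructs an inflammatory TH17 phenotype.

Such profiles can arise when T cells start responding before dendritic cells activate TGF-β, which takes many hours and restrains IFN-γ. All your donors shared that early start.

Repeat with each donor's dendritic cells primed for 3 h and 48 h, keeping the five-day co-culture. Give extra 3 h wells active TGF-β1 at 20 ng/ml. Divide double-positive cells by all IL-17+ cells. If longer priming and TGF-β1 each turn that majority into a minority, your schedule explains the phenotype. At the meeting, state your priming time and call the interpretation provisional.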